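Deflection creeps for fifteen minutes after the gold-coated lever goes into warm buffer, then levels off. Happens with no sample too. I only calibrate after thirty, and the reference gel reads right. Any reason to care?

No, that's normal thermal settling. Gold expands more than the silicon or nitride beneath it, so the lever bends until it, the holder and the buffer reach a steady temperature. It happens without a sample, ends well before you calibrate, and your gel reads correctly, so carry on with the thirty-minute wait.

Recentre the photodiode just before calibrating, and prewarm any buffer you add later, since a temperature change will restart the creep. It would only deserve another look if it stopped levelling off or the gel reading shifted.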